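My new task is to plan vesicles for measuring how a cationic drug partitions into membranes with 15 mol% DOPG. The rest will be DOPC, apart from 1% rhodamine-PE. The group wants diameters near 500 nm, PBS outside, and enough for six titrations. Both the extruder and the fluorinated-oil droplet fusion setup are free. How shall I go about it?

Droplet fusion gives that size, but I'd be harvesting from an emulsion and abandoning the rest. When some things are recovered more readily than others, the harvest has different proportions from the source. I remember this from biofilm staining, where ethanol can extract a smaller share of dye from treated films than from controls and erase a real difference.

Here the unequal recovery is between lipids. DOPG comes through about three times as well as DOPC or the label, which probably stay in the oil. Weighing out the target ratio would more than double my DOPG fraction, lower the zeta potential and likely exaggerate the drug's affinity.

If the group will bend on size, I'll extrude, which preserves the ratio. Otherwise the droplet recipe has to come from measured retentions. I'll compare a pilot with its input by LC-MS using internal standards, obtain each retention r relative to DOPG, and mix in proportion to target/r. That ought to mean about 5.5% DOPG, though nothing guarantees it. I'll prepare 4%, 6% and 9%, and hand over only a batch whose own LC-MS puts it close to 15%.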